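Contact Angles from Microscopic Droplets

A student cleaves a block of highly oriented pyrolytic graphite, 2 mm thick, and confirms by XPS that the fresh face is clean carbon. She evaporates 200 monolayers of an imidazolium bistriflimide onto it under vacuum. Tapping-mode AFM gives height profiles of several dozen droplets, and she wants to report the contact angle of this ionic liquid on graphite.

The first question is whether the droplets still sit on the surface that was characterized. This is in doubt when the carbon is a thin evaporated coating on a support such as indium tin oxide. At doses like this one, an ionic liquid can displace or lift such a coating, so XPS taken beforehand cannot establish what lies beneath the droplets. Here the specimen is graphite throughout. It has no coating to lose and no foreign support to expose, so the ordinary analysis applies.

Choose isolated droplets on flat terraces, since cleavage steps can pin their edges. Level each image against the surrounding terrace, then measure the apex height H and base radius a. For a spherical cap, the contact angle is θ = 2 arctan(H/a). Confirm that a circular arc fits each profile, and rescan a few droplets more gently to check that the tip is not deforming them.

The student should report the mean and spread as the contact angle on graphite, together with the dose, temperature, and range of droplet sizes.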